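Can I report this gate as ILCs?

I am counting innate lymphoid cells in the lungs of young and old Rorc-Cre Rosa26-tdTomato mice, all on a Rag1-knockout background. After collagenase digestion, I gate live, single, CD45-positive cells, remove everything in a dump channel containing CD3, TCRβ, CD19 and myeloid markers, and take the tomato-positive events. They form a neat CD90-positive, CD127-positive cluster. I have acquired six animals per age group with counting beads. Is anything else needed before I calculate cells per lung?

The usual approach is to call lineage-negative, reporter-positive cells ILCs, and its flaw is that it can admit many T cells. αβ T cells also carry the Rorc fate label, far outnumber ILCs and can lower CD3 and TCRβ together. In mice that have T cells, they may supply roughly 40–80% of the gate, although that range rests on limited evidence. A neat CD90-positive, CD127-positive cluster would not rule them out. For such mice, you would stain CD5 in its own channel and keep only the negative cells.

Your animals, however, are Rag1 knockouts. They cannot rearrange their antigen receptor genes, so they have no mature T cells to slip through. You do not need CD5 staining or a correction, and your existing files will do.

For each mouse, divide the gated events by the bead events, multiply by the number of beads added, and divide by the fraction of the lung that you stained. Compare the ages and report the cells as Rorc fate-mapped ILCs. Calling them current ILC3s would require RORγt staining.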